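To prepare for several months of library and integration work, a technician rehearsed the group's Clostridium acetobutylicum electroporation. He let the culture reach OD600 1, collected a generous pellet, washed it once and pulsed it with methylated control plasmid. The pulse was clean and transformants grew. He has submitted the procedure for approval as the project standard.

The procedure suits routine plasmid transfer, but its typical yield of thousands per microgram is too low for this project. The main revision is to stop growth at OD600 0.2–0.25. Preparations built around that change can be roughly a thousand times more efficient. He should get his generous pellet from about five times the volume.

Spin down 320 mL of young culture and wash twice with ice-cold anaerobic sucrose-phosphate buffer. Resuspend in one two-hundredth of the culture volume and bring DMSO to 10%, which reportedly lets aliquots stay competent at −80°C. Pulse 590 µL with at least 10 µg of Φ3T I-methylated DNA in a chilled 4 mm cuvette (2.0 kV, 25 µF, infinite resistance). Allow four hours or more in warm 2×YTG before plating dilutions.

Support for this revision is limited, and experience elsewhere is uneven. Before approval, he should run both harvests side by side at matched final cell concentrations. Recovery times must match too, because extra cell division can look like better transformation.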